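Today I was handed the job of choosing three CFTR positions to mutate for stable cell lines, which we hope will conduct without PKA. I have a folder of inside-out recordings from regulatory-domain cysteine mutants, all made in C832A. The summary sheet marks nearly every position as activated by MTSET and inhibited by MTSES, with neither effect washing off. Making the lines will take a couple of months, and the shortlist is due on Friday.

My shortlist depends on what "activated" was measured against. All these mutants share a parent that retains native cysteines, and MTSET can lift that parent's current two- to threefold with or without PKA. If I pick a site because it tripled and stayed up, I could spend months on a residue that was never labeled.

The MTSES marks cannot help me. Just 50 µM can shut down much of the parent's current for good, and dividing by what remains would be unreliable. The evidence here is thin and labs disagree, so I will try each reagent on our own C832A first.

For the ranking, I need parent and mutants handled identically. I will collect at least three minutes in 1 mM ATP, then give 50 µM MTSET until the trace flattens, checking whether a higher dose does more. After washing with ATP present, I will add 75 nM PKA and wait for the plateau.

With leak removed, I get F by dividing the post-MTSET current by the ATP-only current. I get A by dividing the same post-MTSET current by the final PKA current. A site stays on my list only if its F is significantly above the parent's. Something like ten- to twentyfold would be convincing, though I won't use that as a threshold. I will list A too, because a tiny baseline can inflate F, whereas general potentiation should mostly drop out of A.

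For the survivors, I want separate patches given MTSET after PKA. If they then behave like the parent, relief of inhibition is plausible, although direct stimulation remains possible. Finally, I will test alanine and lysine versions by transient expression. Alanine asks whether the native side chain matters, and lysine mimics the adduct without proving that charge is responsible.

Friday's list will be provisional, and it may have fewer than three entries.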